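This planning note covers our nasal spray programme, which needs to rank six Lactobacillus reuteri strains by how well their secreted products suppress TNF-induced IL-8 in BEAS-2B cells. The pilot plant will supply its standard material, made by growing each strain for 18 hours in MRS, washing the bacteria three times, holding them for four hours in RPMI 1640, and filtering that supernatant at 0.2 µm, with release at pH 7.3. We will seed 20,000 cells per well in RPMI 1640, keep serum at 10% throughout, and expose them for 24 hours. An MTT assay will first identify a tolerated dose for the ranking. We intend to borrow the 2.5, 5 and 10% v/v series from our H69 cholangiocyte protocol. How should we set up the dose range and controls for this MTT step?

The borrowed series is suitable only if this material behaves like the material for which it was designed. The behaviour that matters is whether the vehicle leaves the cells healthy, so what would BEAS-2B actually receive? The bacteria grow in MRS, but three washes leave negligible broth, and filtration removes the bacteria themselves. What remains is their secreted material at pH 7.3 in RPMI, the cells' own base medium. Even the top dose replaces only a tenth of the medium, and serum stays constant. Any toxicity should therefore come from bacterial products, which is what this step is meant to detect.

Keep 2.5, 5 and 10% v/v for all six strains, in triplicate wells for 24 hours. Compare each dose with the same volume of bacteria-free RPMI, held and filtered identically, alongside untreated and detergent-killed cells. An MRS control would represent no real exposure.

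Two precautions are worthwhile. Include cell-free supernatant blanks, since secreted compounds might reduce MTT, and run the series with and without the intended TNF challenge. Rank the strains at the highest common dose that retains at least 90% of the matched vehicle signal. That will probably be 10%, although the lower doses provide a fallback if one strain proves toxic.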